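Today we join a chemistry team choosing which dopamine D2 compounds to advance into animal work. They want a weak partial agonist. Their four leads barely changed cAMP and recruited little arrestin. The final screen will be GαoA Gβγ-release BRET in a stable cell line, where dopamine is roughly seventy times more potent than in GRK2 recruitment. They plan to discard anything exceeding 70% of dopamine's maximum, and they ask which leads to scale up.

A quick application of that cutoff would probably discard all four leads, including the very compound they want. Look at dopamine's potency shift. It points to a large receptor reserve, and with that reserve you should expect 95-100% even from an agonist that looked silent in cAMP.

Here is why. In the simplest operational model, the plateau is τ/(1 + τ), where τ is efficacy in that system. A τ of ten gives 91%, and a hundred gives 99%. A tenfold difference has almost vanished.

So choose the leads using Gαi1 activation or arrestin recruitment, with matched read times and controlled GRK2 levels. If bias enters the decision, fit the operational model to each pathway and obtain log(τ/KA), where KA is the functional dissociation constant. Subtract dopamine's value, then test whether those differences vary significantly between pathways. A tall GαoA curve beside a short arrestin curve can be entirely unbiased.

Not every laboratory sees this saturation, so run aripiprazole yourself. If that known weak agonist fails your cutoff, abandon the cutoff.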